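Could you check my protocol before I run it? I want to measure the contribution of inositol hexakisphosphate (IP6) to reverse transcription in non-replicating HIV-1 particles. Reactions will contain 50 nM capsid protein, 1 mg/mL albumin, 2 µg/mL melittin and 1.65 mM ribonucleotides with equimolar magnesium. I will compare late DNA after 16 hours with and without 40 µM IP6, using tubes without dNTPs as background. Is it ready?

Many would worry that ribonucleotides could substitute for IP6, but at your concentration they do not remove the requirement.

My concern is that you withdraw one contributor and measure an endpoint that cannot show how it was reached. If something else delivers the same endpoint, the missing contributor seems unimportant. On cultured endothelial cells, for example, two proteases clip the surface protein annexin A2 to nearly the same size. Inhibit either and a similar fragment remains, apparently clearing an enzyme that really does cut it.

Here the endpoint is late DNA, and the second contributor may be envelope that the melittin has not fully stripped, keeping the core stable. Your tubes without IP6 could therefore make plenty of DNA, and you would underestimate its role.

A melittin dose that admits nucleotides need not make the reaction IP6-dependent. At 50 nM capsid protein, late products can form unsupplemented below about 2.5 µg/mL, although that boundary rests on limited evidence. Before running, make 10 µg/mL your provisional dose and test 1, 2.5, 5, 10 and 20 µg/mL with and without IP6. Divide supplemented late copies by unsupplemented copies at each dose, treating the ratio as a lower bound if the denominator is at background. Adopt a dose on the ratio's high plateau that still gives a strong supplemented yield.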